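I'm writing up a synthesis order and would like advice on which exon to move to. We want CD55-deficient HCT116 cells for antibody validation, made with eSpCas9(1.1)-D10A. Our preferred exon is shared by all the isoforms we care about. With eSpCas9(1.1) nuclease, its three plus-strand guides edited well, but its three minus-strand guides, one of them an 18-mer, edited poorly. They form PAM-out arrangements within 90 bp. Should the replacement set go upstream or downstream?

You may not need to move. Your reason for leaving this exon is nuclease performance, and guides that disappoint there, truncated ones included, can make effective D10A pairs. The explanation is unsettled: poor RuvC cleavage may stop mattering, or the stronger guide may carry the weaker. You already own strong partners, so hold the order.

Combine each minus-strand guide with every eligible plus-strand guide and deliver them with your nickase in three independent experiments. Keep DNA amounts equal, and run a non-targeting guide and each guide alone as controls. Subtract background from the CD55-negative fraction at about day 10, then divide by the transfected fraction from about day 3. If a leading pair gives useful knockout on repetition, and amplicons covering both nicks confirm disruption, stay in this exon.

The evidence for such rescue covers few targets, so this test has to decide. Should every pair be weak, try ordinary D10A or Sniper-Cas9-D10A, which is less specific than your enzyme but handles shortened spacers better. Order guides for another exon only if those also fail.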